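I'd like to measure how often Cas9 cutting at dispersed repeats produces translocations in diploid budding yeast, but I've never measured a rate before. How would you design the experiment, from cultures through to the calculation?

I'd use a short Cas9 pulse and measure translocations per surviving cell. Days of induction favour cells that have lost CAS9, leaving the cutting time unknown.

- Build a reporter in which recombination between repeats on different chromosomes restores URA3.
- Grow six independent cultures in 2% raffinose, plus no-guide controls.
- Add 2% galactose for four hours, sampling before and after.
- Plate about 200 viable cells on YPD and 10,000 to 10 million on glucose medium lacking uracil. Count after three days.
- Divide Ura-positive cells per mL by viable cells per mL, then subtract the starting frequency. Report the median, spread and survival.
- Confirm a dozen by junction PCR.

For genome-wide events, karyotype or long-read sequence 50 to 100 unselected survivors instead, after removing the guide plasmid. Translocations divided by clones approximates the rate per division, assuming they arose in one division. For spontaneous rates per division, use a fluctuation test with about 24 cultures, analysed in rSalvador.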